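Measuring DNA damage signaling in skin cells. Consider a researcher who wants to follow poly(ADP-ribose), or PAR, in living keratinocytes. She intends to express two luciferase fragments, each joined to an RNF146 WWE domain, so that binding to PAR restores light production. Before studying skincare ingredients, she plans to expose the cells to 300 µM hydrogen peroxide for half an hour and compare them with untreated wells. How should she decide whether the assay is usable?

She should base the decision on a full dose curve. Peroxide can raise this sensor's output at low concentrations yet suppress it at higher ones, so a single large dose may make a functioning assay appear useless. In U2OS cells the turn comes above about 50 µM, but that figure has not been established for keratinocytes, and she needs to locate their range herself.

First, prepare two lines. Express both fragments from one T2A vector, placing WWE at the N-terminus of each for brightness. Make the second line identical except for an R163A mutation in the WWE attached to the N-terminal luciferase fragment. This mutation prevents PAR binding, so the line can expose changes in light that are unrelated to PAR.

Second, seed 5,000–20,000 cells per well in 96-well plates. DMEM with 10% heat-inactivated fetal bovine serum is the standard assay medium for cells that grow in it. After 24 hours, give both lines vehicle or peroxide at approximately 3, 6, 12.5, 25, 50, 100, 200 and 400 µM. Give separate wells 500 µM methyl methanesulfonate (MMS).

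Third, after 30 minutes, replace the treatment with medium containing 150 µg/mL D-luciferin. Wait four minutes and measure luminescence. Calculate the response as treated signal divided by vehicle signal within each line. An increase confined to the sensor indicates PAR. A comparable drop in both lines must not be reported as less PAR.

Finally, let the shape of the curve set the positive control. If it crests and declines, choose a concentration below the crest. If it never declines, choose from the range over which it rises. If MMS alone gives a response, adopt MMS. If nothing responds, inhibit the PAR-degrading enzyme PARG and confirm that both fragments are expressed. Once a treatment lifts the sensor and leaves the mutant flat, she should include it, with both lines, on every ingredient plate.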